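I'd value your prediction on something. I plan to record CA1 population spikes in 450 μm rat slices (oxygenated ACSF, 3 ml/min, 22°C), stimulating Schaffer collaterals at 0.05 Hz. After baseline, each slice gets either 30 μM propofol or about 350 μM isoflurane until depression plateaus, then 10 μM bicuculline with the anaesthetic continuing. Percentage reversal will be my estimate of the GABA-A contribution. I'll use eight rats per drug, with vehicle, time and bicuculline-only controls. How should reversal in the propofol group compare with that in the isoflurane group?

Bicuculline competes with GABA at GABA-A receptors, so it should restore whatever part of the spike was lost through them. Propofol at this concentration acts mainly by enhancing those receptors. Isoflurane enhances them too, but also reduces glutamate release and lowers excitability through sodium and potassium channels, which bicuculline won't undo.

Is 10 μM enough once the receptors are potentiated? That's roughly five to ten times the half-blocking concentration, so it should remove most of the current, and bicuculline also inhibits direct gating by propofol. A little residual inhibition might trim recovery in both groups, but to erase the difference, much of propofol's action would have to survive the block. That's unlikely at this dose.

So I'd expect clearly greater reversal with propofol. Judged against your bicuculline-only controls, those spikes should recover most of the way, while the isoflurane slices should recover only partly and stay substantially depressed. That would indicate a mainly GABA-A mechanism for propofol and a mixed one for isoflurane.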